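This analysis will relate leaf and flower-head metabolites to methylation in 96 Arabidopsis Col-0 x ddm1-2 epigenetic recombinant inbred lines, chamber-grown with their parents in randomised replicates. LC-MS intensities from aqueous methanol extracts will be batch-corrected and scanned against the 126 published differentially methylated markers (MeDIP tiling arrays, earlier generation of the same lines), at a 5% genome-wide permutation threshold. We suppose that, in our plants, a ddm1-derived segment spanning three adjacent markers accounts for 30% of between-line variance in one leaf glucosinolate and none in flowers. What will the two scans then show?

At each marker, the scan compares lines carrying the wild-type methylation state with those carrying the ddm1-derived state. A segment explaining 30% of the variance among 96 lines gives an expected LOD score of roughly −(96/2) × log10(0.70), or 7.4. With 126 partly linked markers, the permutation threshold should be roughly 2.5 to 3. Sampling will move the observed score, but an effect this large should rarely be missed.

The markers were typed in an earlier generation, so we might ask whether they still describe our plants. To erase this peak, changes would have to misclassify many lines across the segment, cutting the variance explained by the markers from 30% to roughly 12%. These markers were chosen for their stable inheritance, however, and they identify which parent contributed a segment, which stays the same in a line already homozygous for it. An occasional reversion or residual segregation would weaken the association only slightly, and the supposed effect is already the one present in our plants. The published markers are therefore adequate.

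Because the three markers are linked, they should rise together, perhaps with shoulders at their neighbours, and we will count them as one locus. The difference between the two marker classes will tell us whether the ddm1-derived segment raises or lowers the glucosinolate. The support interval will locate a broad region containing many genes.

In flower heads, the two classes have the same expected abundance, so scores at this segment will reflect only noise. There remains about a 5% chance of a false peak somewhere in a scan with no true effects.

The leaf scan should thus show one clear, significant peak across the three markers, with a LOD of around 7 and roughly 30% of the variance explained, while the flower scan for the same glucosinolate should show no significant peak there.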